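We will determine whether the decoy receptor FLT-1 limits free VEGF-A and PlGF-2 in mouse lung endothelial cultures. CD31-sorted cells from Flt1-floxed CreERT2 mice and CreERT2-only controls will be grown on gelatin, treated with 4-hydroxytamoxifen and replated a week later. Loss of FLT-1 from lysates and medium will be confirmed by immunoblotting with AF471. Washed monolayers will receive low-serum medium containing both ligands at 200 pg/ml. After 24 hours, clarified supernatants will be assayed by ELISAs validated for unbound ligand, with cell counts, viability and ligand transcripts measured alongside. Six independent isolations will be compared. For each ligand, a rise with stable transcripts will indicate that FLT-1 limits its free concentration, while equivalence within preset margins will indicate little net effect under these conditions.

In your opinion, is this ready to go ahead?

It helps to compare the ligand supply with what the cells can remove. At 200 pg/ml, each ligand is roughly 5 pM, or three billion molecules per millilitre. Surface FLT-1 plus a day's secretion of soluble receptor could readily match or exceed that, so swamping the decoy is unlikely. PlGF-2 binds less tightly and also sticks to heparan sulfate and neuropilin, but a small response for those reasons would be a legitimate net result.

The more troublesome competitor is VEGFR2, which internalizes VEGF-A but not PlGF-2 and remains after deletion. As a rough estimate, 200,000 cells under one millilitre, each carrying 20,000 receptors, provide four billion sites. With a few percent occupied and bound ligand internalized every 15 to 30 minutes, initial clearance would be a few hundred million molecules per hour. That implies a half-life of several hours, so by 24 hours VEGF-A could be near the ELISA's lower limit in both genotypes. Two depleted samples could then look equivalent even though FLT-1 substantially lowered free VEGF-A earlier. Since PlGF-2 escapes this route and is also made by endothelium, you could wrongly infer that the decoy acts selectively on PlGF-2. Stable transcripts would not expose this.

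The other concerns are adequately covered. Assays validated for unbound ligand address confusion between free and complexed protein. AF471 recognizes the ectodomain, so blotting lysates and medium checks both receptor forms, and a week plus replating should clear existing protein. The treated CreERT2-only cells account for Cre and tamoxifen effects, while counts and viability would reveal unequal monolayers.

I would proceed after one precaution: run a short time course in both genotypes, sampling at about 0, 2, 6 and 24 hours. Keep the 24-hour endpoint if VEGF-A remains comfortably quantifiable, and otherwise use the latest time at which it does. I am only moderately sure depletion will occur, since it depends on receptor numbers and medium volume, but the risk of misleading equivalence justifies checking.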